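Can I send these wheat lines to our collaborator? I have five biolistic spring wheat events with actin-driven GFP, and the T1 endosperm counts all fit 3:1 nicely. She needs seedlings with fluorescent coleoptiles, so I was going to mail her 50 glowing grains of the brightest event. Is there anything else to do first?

Check the seedlings of all five events. Even with a constitutive promoter and 3:1 endosperm, bombarded wheat can express in the grain's endosperm while its seedling stays dark. As a loose guide, expect to lose a tenth overall, but your brightest event could lose every one.

Halve some grains from each event, dark ones too, and sprout the embryo ends, recording both tissues per grain. Multiply 50 by the fraction of glowing endosperms that gave glowing seedlings to predict her yield. Send several events that agree well, and have her select on coleoptiles.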